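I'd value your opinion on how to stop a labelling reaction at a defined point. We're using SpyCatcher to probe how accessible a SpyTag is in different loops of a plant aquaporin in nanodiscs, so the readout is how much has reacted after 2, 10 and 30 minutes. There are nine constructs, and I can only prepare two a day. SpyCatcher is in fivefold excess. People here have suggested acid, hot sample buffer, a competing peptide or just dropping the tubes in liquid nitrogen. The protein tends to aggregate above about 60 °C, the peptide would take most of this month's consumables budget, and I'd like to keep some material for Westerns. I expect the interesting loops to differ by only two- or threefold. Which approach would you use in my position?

I'd use acid, then SDS without heating, and run each gel immediately. Coupling may continue in stored SDS samples, even boiled ones, possibly because SpyCatcher refolds. Saving everything for one gel could make your earlier constructs look more accessible.

SpyCatcher still reacts well at pH 5, so pipette each timed aliquot into enough glycine-HCl or phosphoric acid to reach about pH 2, checking the amount beforehand on your reaction buffer. Add SDS to 2%, leave it for ten minutes at room temperature, and only then neutralise with Tris and add loading buffer. Stagger the starts so that reactions finish together.

Validate this once by treating SpyCatcher and your most accessible construct separately with acid and SDS, then mixing and neutralising. Run one portion immediately and another after your longest planned storage. Neither should show conjugate. Blot the same day, unless this control passes and a 2 minute sample reads the same fresh and after storage at −80 °C.

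Hot sample buffer risks aggregating your aquaporin, and freezing only pauses the reaction until thawing. Competing peptide is gentle, but hard to justify at that price. If the acid causes smearing or fails the fresh control, use a 20- to 50-fold excess of homemade SpyTag-MBP over SpyCatcher, provided its bands resolve from yours.

Because your preparations span five days, run a fresh reaction of one reference construct each day, with the same SpyCatcher batch, concentrations and temperature. Compare rates from the fraction reacted, and lower the concentrations if the fastest loops are nearly finished at two minutes, since that would hide a twofold difference.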